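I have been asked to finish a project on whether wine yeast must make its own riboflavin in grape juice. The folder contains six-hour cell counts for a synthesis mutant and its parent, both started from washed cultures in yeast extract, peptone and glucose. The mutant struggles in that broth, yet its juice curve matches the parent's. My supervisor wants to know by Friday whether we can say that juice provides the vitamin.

Six hours allows only a few divisions, and these cells came from yeast extract. Inherited flavins could cover that. Struggling in broth doesn't prove they were empty, because juice may demand less.

I'll raise both strains in defined medium with generous riboflavin, and with a dose that restricts mutant yield but keeps cells alive. Then I'll follow each longer in juice, with and without a separately calibrated riboflavin addition. If only the restricted mutant stalls and riboflavin revives it, reserves probably misled us. I'm borrowing from limited bacterial evidence, so I need that check.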